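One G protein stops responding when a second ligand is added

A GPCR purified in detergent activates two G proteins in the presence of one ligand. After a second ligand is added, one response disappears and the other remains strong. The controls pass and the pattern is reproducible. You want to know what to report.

An isolated loss like this can come from detergent, including LMNG/CHS, and controls run in that detergent cannot rule it out. Reconstitute the receptor into lipid, such as bicelles, and retest both G proteins with each ligand, both and neither. Use the ligand-free lipid sample as your baseline. A response that reappears was lost because of its environment. One that stays absent in lipid and cells supports true ligand selectivity. Until you have checked, name the detergent and report that the missing bilayer could be responsible.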